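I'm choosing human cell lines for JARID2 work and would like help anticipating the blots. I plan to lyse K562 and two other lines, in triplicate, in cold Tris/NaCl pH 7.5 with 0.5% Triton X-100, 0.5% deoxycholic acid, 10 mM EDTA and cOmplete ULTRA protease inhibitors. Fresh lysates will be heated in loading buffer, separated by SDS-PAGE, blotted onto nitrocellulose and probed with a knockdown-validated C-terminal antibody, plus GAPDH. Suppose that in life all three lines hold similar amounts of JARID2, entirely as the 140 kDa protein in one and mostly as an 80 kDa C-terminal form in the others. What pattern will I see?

JARID2 begins in the nucleus, much of it associated with chromatin. Triton and deoxycholate disrupt membranes and should release a useful share, although some may be discarded with any pellet. Reversing the pattern would require the dominant form to be almost wholly retained there. Modest differences in recovery are more likely, and these would affect intensity without moving the bands. GAPDH, being readily soluble, would not reveal such losses.

Once extracted, JARID2 meets proteases from other compartments, which could cut the 140 kDa protein into a shorter species. To mislead, they would have to convert much of it into a stable piece near 80 kDa during a brief, cold incubation. The broad inhibitor cocktail, 10 mM EDTA against metal-dependent enzymes and prompt heating of fresh lysate make that unlikely. Traces of degradation are possible, but wholesale conversion is not expected. Lysing a parallel sample directly in hot SDS would check both cleavage and recovery if needed.

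After denaturation, both forms separate by size and retain the C-terminal epitope. The larger may transfer somewhat less efficiently, while any detached N-terminal piece remains invisible.

The blot should therefore reflect the living cells. The full-length line will show a band near 140 kDa with little or nothing at 80 kDa. The other two will show a dominant 80 kDa band and a weak or undetectable 140 kDa band. Summed JARID2 signals should be broadly similar, with GAPDH near 36 kDa throughout.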